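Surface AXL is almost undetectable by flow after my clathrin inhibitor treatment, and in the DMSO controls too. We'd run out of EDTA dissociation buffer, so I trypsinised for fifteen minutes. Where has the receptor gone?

The trypsin has most likely cut off AXL's extracellular domain, taking your antibody's epitope with it. That would explain the loss in DMSO too, so this run can't tell you what the inhibitor did.

Repeat with homemade buffer, using 2 to 5 mM EDTA in calcium- and magnesium-free PBS (0.5 ml of 0.5 M stock in 50 ml gives 5 mM). Rinse twice, leave for 10 to 20 minutes on ice to limit trafficking, pipette the cells off gently and stain cold. If they won't lift, warm them for about five minutes with the inhibitor still present. Accutase is a fallback, once you've checked that it spares the epitope.

Before repeating the treatment, compare untreated cells lifted with EDTA or fifteen minutes of trypsin. Signal only with EDTA confirms it. If both are blank, check that the antibody recognises an extracellular epitope and stains a positive line such as MDA-MB-231.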